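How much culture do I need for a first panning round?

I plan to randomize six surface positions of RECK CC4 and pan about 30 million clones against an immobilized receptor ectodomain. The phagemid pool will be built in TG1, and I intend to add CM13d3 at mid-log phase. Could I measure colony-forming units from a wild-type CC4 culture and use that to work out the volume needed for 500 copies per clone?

That calculation would badly overestimate your coverage. Wild-type CC4 packages well when TG1 is superinfected with CM13d3, but a randomized CC4 pool comes out several logs lower. Change how you make the phage before choosing a volume.

Build the library in TG1 with no helper, extract the plasmids, and electroporate them into DH5alpha that already contains CM13d3. Aim for 90 million transformants, which keeps about 95% of your clones if they are equally abundant. Let the cells recover, then shake them overnight at 32°C in a non-baffled flask with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL.

Spin out the cells and titer the supernatant on TG1, selecting with ampicillin. This route brings the library back to around 10^10 to 10^11 colony-forming units per mL.

Your target is 500 × 30 million, or 1.5 × 10^10 units, which takes 1.5 mL at the lower end of that range. Divide the target by your library's measured titer, then buffer, block and pan that volume.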